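When a system already has its own supply of something, adding more reveals little about how much it matters. The supposedly untreated group has received a dose too.

Consider frog larvae moved into apparently clean water and given no food. They can still fill their guts and produce feces, possibly by swallowing microbes or debris. Anyone crediting all their growth to yolk may be counting an unnoticed food supply.

Or consider wheat that lacks a transporter for storing excess zinc. Plain compost contains enough zinc to poison its flowers, so supplemented and unsupplemented plants both yield nothing. A fertile baseline appears once the roots are washed and the plants are grown with very little zinc.

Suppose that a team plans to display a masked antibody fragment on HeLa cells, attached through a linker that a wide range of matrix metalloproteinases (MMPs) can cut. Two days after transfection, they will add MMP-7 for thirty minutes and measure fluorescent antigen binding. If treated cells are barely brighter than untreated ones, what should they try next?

Leaving out the enzyme, like leaving out food or zinc, doesn't guarantee its absence. The HeLa cells could be their own compost, supplying proteases that unmask the controls and make a working switch look broken.

There is a precedent in HEK-293T, which expresses MMP-2, -11, -15, -16 and -17 and can activate such constructs almost completely. Laboratories' findings are mixed, and HeLa needs its own test. The team should compare undigested cells with an unmasked control and with a length-matched version requiring 3C protease, which human cells lack. If only the MMP version approaches the unmasked signal, host cleavage is likely.

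Unlike wheat, these cells would carry the source with them into any fresh medium. The next step is to profile all their MMPs by RT-qPCR and choose genes to delete. In HEK-293T, removing all five can eliminate the background, while the inhibitor marimastat offers only partial masking.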